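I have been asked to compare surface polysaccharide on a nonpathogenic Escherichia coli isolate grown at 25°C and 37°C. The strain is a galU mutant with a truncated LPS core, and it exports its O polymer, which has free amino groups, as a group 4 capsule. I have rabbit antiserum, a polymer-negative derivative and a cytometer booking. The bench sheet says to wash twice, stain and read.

That truncated core matters: with no O antigen tied to LPS, my target is loosely held. Washing live cells could leave a faint, erratic signal that I might blame on temperature. Formaldehyde probably anchors this polymer through its amino groups, so it must go in before any wash. Adding it after staining is too late.

I will pellet mid-log cultures once, gently, and resuspend at 2 × 10^7 cells/mL in PBS with 0.5% formalin, without Tris, glycine or BSA. After overnight agitation at room temperature, I will wash, apply titrated antiserum for an hour at 4°C, wash again and add fluorescent secondary for an hour on ice. Then I will wash, post-fix and acquire, subtracting the secondary-only mean.

Polyclonal binding can survive this, although the evidence covers just one polymer. I will therefore split several independent cultures into live and fixed portions, including the negative derivative and preimmune serum in both. Fixation stays if specific staining becomes brighter and steadier with clean controls. If staining drops, I will fix more briefly.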